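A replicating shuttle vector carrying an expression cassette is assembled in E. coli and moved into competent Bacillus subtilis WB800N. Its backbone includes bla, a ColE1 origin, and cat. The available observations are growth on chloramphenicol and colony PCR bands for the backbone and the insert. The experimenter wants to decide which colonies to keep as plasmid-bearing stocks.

Begin with what produces each observation. Growth requires a working cat gene, and PCR requires a template. Neither depends on where that DNA sits.

The WB800N chromosome already contains a pBR322 derivative with bla, ColE1, partial tetA, and neo-interrupted cat. Incoming DNA arrives as linear single strands, so rebuilding a plasmid usually takes a rare multimer. Shared sequence allows recombination instead. These states are therefore possible.

| State | Resistant | Backbone PCR | Insert PCR | Free plasmid |
|---|---|---|---|---|
| Untransformed | No | Yes | No | No |
| Marker acquired | Yes | Yes | No | No |
| Cassette integrated | Yes | Yes | Yes | No |
| Plasmid established | Yes | Yes | Yes | Yes |

Only the last column singles out the desired state, so measure it. Miniprep restreaked candidates and untransformed host after lysozyme treatment (1 mg/mL, 30 minutes, 37 °C). Run the DNA uncut and digested alongside the starting vector. Keep clones with free plasmid and the entire predicted pattern, both missing from the host. This does not exclude an additional integrated copy.

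The argument gives no frequencies, so test several clones. Better still, remove the cause by using a host without remnants, such as KO7.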